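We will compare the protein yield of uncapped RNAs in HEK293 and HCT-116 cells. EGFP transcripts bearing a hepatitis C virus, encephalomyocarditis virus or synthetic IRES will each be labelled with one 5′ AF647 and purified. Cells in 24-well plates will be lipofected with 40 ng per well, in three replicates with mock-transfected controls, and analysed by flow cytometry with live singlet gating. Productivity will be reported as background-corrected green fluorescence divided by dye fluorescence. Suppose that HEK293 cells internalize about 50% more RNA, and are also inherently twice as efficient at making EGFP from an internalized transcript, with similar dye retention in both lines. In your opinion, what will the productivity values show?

Dividing reporter output by a delivery marker is familiar from work with plasmids and capped messenger RNA. It relies on output being proportional to dose and on the marker representing delivered material equally across samples. The question is whether these uncapped, dye-labelled transcripts share those properties.

Proportionality would fail if the RNA saturated translation, making the line with greater uptake look less productive. Forty nanograms of a transcript of roughly 1.2 to 1.5 kilobases is about 50 billion molecules, or a few hundred thousand offered per cell. Only a small fraction is both internalized and released from endosomes, leaving roughly thousands to tens of thousands in the cytosol, against millions of ribosomes. An IRES can depend on scarcer accessory proteins, but the dose is about a tenth of a customary one for this well size. Even complete saturation would only reduce a twofold ratio to about 1.3, and appreciable saturation is unlikely at this loading.

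The marker has a different limitation, since AF647 also reports RNA trapped in endosomes and dye left after degradation. That would matter if productivity were interpreted as translation rate per intact cytosolic message. Here the efficiency is defined per internalized transcript, which already includes escape and survival. Each molecule carries one dye, retention is similar in both lines, and the far-red signal is well separated from EGFP, so the denominator should track uptake fairly.

For a given construct, HEK293 cells should therefore show about three times the corrected green fluorescence and 1.5 times the dye fluorescence of HCT-116 cells, with mock background subtracted in both channels. Their productivity values will be about twice as high. The normalization removes the uptake advantage and recovers the inherent difference, although absolute values may vary among the three IRESs.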